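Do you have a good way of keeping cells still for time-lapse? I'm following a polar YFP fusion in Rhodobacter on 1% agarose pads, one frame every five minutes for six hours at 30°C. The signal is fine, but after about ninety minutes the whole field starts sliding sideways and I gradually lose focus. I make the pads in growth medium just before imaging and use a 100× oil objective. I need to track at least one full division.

Your pad is most likely drying and shrinking, so sealing it is the main fix.

1. Cast a flat 1.5% agarose pad in medium inside a Gene Frame, or seal the coverslip edges with VALAP.
2. Trim the pad to leave air pockets within the seal, since aerobic growth and YFP maturation need oxygen.
3. Let about 1 µl of cells soak in before adding the coverslip.
4. Prewarm the stage and objective for at least an hour, then let the mounted slide settle for 30 minutes at 30°C.
5. Use hardware autofocus if available, and correct residual sliding with StackReg in Fiji.

If drift persists, image beads dried onto a coverslip. If they move too, check the slide clamps and temperature stability. Otherwise, try a thicker pad in a humidified glass-bottom dish.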